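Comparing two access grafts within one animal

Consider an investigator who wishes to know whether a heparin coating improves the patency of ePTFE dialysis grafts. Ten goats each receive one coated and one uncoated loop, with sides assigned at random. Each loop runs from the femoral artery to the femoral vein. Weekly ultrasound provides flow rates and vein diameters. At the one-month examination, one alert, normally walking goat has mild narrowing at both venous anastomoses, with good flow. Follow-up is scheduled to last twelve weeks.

A hasty assessment would declare this goat at risk of brain edema and abandon a sound paired design. That danger arises when grafts empty into both jugular veins, where stenosis from either material can obstruct drainage of the head within about four weeks. One graft per goat is preferred in that setting, although laboratories report differing outcomes and investigators should check by imaging both jugulars in their own animals.

Here the loops empty into the femoral veins, which drain the hind limbs. Venous return from the brain is unaffected, so the narrowing is an ordinary finding about graft performance, and the experiment should proceed as designed.

Record the degree of stenosis on each side and continue the weekly scans, with routine veterinary checks for limb swelling, lameness and poor perfusion. At explant, section each venous anastomosis and outflow vein to separate neointimal hyperplasia from thrombosis. Compare coated and uncoated loops within animals, and include every implanted loop in the patency calculation. Pairing remains appropriate because it controls for differences between goats and uses fewer of them.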